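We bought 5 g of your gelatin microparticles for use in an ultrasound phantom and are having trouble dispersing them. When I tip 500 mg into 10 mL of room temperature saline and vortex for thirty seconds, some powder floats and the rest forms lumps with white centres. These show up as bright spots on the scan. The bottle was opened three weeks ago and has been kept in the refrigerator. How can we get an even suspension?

Wet the powder with a little ethanol before adding saline. The white centres are almost certainly dry powder and air sealed inside a skin of swollen gelatin, and that air makes the bright spots.

Stir 500 mg into about 1 mL of absolute ethanol, which separates the particles without swelling them. Add this slurry gradually to 10 mL of cold, degassed saline, stirring without drawing a vortex. Allow 20 to 30 minutes to hydrate, then degas briefly under gentle vacuum or leave it refrigerated overnight. Roll the tube to resuspend before use. Keep it below about 25 °C, since uncrosslinked particles dissolve when warmed.

That much ethanol raises the speed of sound, so if this matters, spin the particles down gently and replace the liquid with fresh saline. To avoid solvent altogether, sift the powder slowly onto cold, stirred saline.

The bottle may also have picked up condensation if it was opened cold. Free-flowing powder is probably fine, and soft clumps can be sieved out, but hard or sticky cakes call for a fresh bottle. Store it with desiccant and let it reach room temperature before opening.

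If spots remain, scan saline handled the same way. Spots there mean more degassing is needed, while a clear scan points to leftover lumps, which a mesh a few times the swollen particle size will remove.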